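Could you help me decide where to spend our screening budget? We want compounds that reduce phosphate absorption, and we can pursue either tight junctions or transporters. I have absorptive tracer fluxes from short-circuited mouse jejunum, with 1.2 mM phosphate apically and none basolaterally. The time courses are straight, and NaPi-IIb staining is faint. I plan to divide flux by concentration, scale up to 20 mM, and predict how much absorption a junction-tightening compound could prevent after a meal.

Measure the opposite direction before committing the money. NaPi-IIb has a Km near 50 µM, but a saturated, faintly stained carrier may still supply most of your flux. Your extrapolation would multiply that nearly fixed contribution about seventeenfold and credit it to the junctions. Clamping and straight time courses do not exclude it.

1. In matched tissue at zero voltage, put 1.2 mM phosphate and tracer basolaterally, with none apically. Compare this flux, Jba, with your absorptive flux, Jab. Diffusion alone would make them equal.

2. If Jab is larger, assign Jab − Jba to active transport and use P ≈ Jba/C, where C is donor concentration. Your original forecast would be too high by Jab/Jba, more than double if carriers dominate. Secretion or edge damage can leave even the corrected value high.

3. Set up a transporter assay near 0.1 mM and a junction assay near 70 mM. Ringer at pH 6 suits both and limits calcium phosphate precipitation.

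4. Model absorption as Jab = Vmax·C/(Km + C) + P·C, taking Vmax from the directional difference. Well above Km, the routes are equal near Vmax/P. Run the junction assay at about nine times that concentration or more to hold the active share below 10%, and confirm that Jab/Jba has a narrow confidence interval around one.

5. Verify P with dilution potentials. Perfuse low-NaCl and then high-phosphate solution on each side in turn, correct for liquid junction potentials, and calculate Goldman–Hodgkin–Katz permeability ratios. Tissue resistance converts these to absolute values. Validate the transporter assay by checking that ileum exceeds jejunum at 0.1 mM.

Evidence on the split between routes is thin, so measure both directions at 20 mM before choosing. The 70 mM assay cannot give the passive share after a meal, because it exceeds normal luminal levels and can create osmotic and electrical gradients.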